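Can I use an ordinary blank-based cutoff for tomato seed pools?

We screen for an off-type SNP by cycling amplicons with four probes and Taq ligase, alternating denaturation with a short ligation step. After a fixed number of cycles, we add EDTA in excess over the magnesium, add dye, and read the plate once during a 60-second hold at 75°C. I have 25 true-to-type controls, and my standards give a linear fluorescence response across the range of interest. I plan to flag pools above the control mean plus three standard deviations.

Yes, that cutoff is appropriate. A long warm read is a concern in real-time ligase chain reaction, where it recurs every cycle with active enzyme. There, probes appear to be joined falsely even above their predicted melting temperatures, and later cycles amplify the mistakes.

Your only read comes after cycling and after excess EDTA. Taq ligase needs free magnesium, so it cannot join probes during that minute, and no further cycles follow. Shortening the hold would not reduce your ligation background.

Go ahead and calculate the mean fluorescence, m, and standard deviation, s, of the true-to-type controls. Flag pools above m + 3s. To express this as an allele frequency, fit the standards as fluorescence = a + b × frequency and calculate (m + 3s − a)/b. Replace 3 with 10 for the quantification limit.

Any background formed during cycling is already represented in your controls, provided they receive the same DNA input and handling as the pools. Include a known mixture near the limit, and repeat borderline pools as you normally would.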